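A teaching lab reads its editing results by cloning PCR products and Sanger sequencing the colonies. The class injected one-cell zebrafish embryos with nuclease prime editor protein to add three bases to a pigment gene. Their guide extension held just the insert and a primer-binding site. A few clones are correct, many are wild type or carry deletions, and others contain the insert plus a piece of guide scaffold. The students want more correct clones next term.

Most people would first block scaffold copying with an abasic spacer.

**Will that supply more correct clones?** Probably not. In zebrafish embryos, unlike cultured human cells, scaffold products decline without detectably becoming exact insertions.

**Why might it appear successful?** Correct clones divided by edited clones rises when faulty edits disappear. Divide by all sequenced clones instead, including wild type.

**What should the class change?** Between scaffold and insert template, add about 13 nt complementary to the PAM-containing strand just downstream of the cut. This homology arm typically multiplies exact insertions severalfold.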